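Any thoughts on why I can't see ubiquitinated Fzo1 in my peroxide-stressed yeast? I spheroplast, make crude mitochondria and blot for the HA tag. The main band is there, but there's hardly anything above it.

Most likely the conjugates are disappearing during the prep. Spheroplasting gives deubiquitinases and the proteasome a long time to act, and lets cells recover from the peroxide.

Skip the mitochondria and harvest about 5 OD units straight into cold 10 to 20% TCA. Bead beat, pellet, wash with acetone, and dissolve in buffered urea/SDS sample buffer at 65°C for ten minutes. Run a 7 or 8% gel, wet transfer, and expose well past saturation of the main band, since the modified forms are a small fraction. Include untreated and untagged cells, plus an mdm30 deletion if available, which should lose the characteristic bands just above Fzo1.

If those bands appear only in untreated cells, peroxide may be speeding their turnover or inhibiting ubiquitination. Sample at 0, 5, 15, 30 and 60 minutes, and try a lower dose. A fading main band suggests degradation, so add 50 µM MG132 in a pdr5 deletion strain.

If everything remains faint, express His-tagged ubiquitin, do a denaturing nickel pulldown and blot for HA. Should you need mitochondria, break the cells with beads in the cold with fresh 20 mM N-ethylmaleimide.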